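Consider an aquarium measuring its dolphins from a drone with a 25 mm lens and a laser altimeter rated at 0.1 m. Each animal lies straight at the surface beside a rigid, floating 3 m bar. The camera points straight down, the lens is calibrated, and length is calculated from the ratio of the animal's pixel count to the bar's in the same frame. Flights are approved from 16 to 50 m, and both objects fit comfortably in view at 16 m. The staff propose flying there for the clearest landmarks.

When a laser altimeter supplies the scale, low flights can be imprecise. Effective height error over water may reach 0.3–0.4 m, and climbing to 40–50 m reduces its share of the measurement.

Here, however, the bar supplies the scale. Bar and dolphin lie at the same distance from the camera, so height cancels and the altimeter reading never enters the calculation. Climbing would only sacrifice pixels. The staff should fly at 16 m as proposed, multiply the pixel ratio by 3 m, and assess repeatability from several photographs as usual.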